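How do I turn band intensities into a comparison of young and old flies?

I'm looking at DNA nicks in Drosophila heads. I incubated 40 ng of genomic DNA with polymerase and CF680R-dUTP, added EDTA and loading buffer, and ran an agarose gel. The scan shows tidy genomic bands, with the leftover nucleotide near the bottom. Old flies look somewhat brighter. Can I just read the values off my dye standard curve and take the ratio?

Best answer: People commonly trust the gel to separate incorporated from unincorporated dye, but CF680R-dUTP comes with fluorescent impurities that run at the same position as genomic DNA. Your tidy bands may include them, and your curve cannot tell the difference. Adding the same background to both ages makes any real difference look smaller.

Treat your present intensities as upper limits and redo the labeling. This time, after adding EDTA, put each reaction over a P30 gel-filtration spin column and load what comes through.

There is no dependable correction factor, so see how much your stock contributes by running a complete reaction minus DNA, with and without the column. Do likewise for a reaction minus polymerase. Both should have virtually no genomic-position signal once cleaned. If they still glow, repeat the cleanup.

Then take each sample's intensity minus the cleaned no-polymerase intensity, and divide by (in-gel standard slope × micrograms of recovered DNA in the band). Compare ages as a ratio, because dye molecules do not correspond one-to-one with nicks.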